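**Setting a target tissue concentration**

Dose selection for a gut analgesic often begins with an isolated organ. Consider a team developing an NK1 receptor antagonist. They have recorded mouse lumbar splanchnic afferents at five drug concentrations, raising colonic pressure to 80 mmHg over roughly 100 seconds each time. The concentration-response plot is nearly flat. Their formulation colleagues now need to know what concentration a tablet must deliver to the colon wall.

No target can be drawn from this plot. Short distensions probably release too little substance P to affect firing, so even complete receptor blockade may go unseen. The measurements must be repeated with a stimulus that recruits the peptide.

Bathe the tissue in atropine and nifedipine, each at 10 µM, and infuse at 1 mL/h. Obtain two stable reference responses to 40 mmHg. Apply one drug concentration or vehicle per preparation, and maintain it through a single rise to 120 mmHg lasting about 10 minutes. At each pressure, calculate:

Response (%) = 100 × (firing − resting firing) / (peak increase in the second reference).

Plot the reduction in curve area, relative to vehicle, against concentration. Expect a plateau near one third, because the remaining firing does not need NK1 signalling. The half-maximal concentration is therefore read at half that plateau, and the tissue target should lie near its top.

The supporting evidence is sparse, and 120 mmHg exceeds physiological pressure. Confirm the plateau with 10 µM aprepitant, check that compliance is unchanged, and treat the target as provisional.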